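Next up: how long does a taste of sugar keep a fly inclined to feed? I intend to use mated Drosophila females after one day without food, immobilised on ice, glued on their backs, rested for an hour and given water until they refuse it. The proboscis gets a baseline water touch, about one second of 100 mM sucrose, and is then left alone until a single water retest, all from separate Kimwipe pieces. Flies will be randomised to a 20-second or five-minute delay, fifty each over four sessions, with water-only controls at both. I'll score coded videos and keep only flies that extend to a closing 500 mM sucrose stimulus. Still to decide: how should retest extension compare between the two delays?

A brief taste of sugar leaves a hungry fly in an excited state in which even water can trigger extension. That state generally fades over tens of seconds to a few minutes, so the two delays should catch it near its peak and near its end. Water satiation keeps the baseline low, and the water-only controls will show any returning thirst or effect of touch.

Could leftover sucrose dissolve in the retest water and trigger extension itself? To erase the difference between delays, it would have to stay strong enough to drive most flies at five minutes too. A one-second touch of 100 mM leaves only a thin film, which the fly can swallow and a fresh wet wick will dilute. It might add a few responses, but it is unlikely to level the groups or reverse their order.

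I expect clearly more flies to extend at 20 seconds than at five minutes, with the five-minute group at or a little above its water-only control.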